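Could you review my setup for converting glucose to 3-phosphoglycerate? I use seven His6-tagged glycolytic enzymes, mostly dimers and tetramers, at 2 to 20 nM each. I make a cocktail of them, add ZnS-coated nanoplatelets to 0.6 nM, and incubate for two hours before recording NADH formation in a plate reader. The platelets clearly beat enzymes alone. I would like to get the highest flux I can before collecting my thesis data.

Add the enzymes to the platelets one at a time in pathway order, 10 minutes apart. Tagged multimers cross-link the particles rapidly and tightly, so this probably places consecutive enzymes near one another. Expect a cocktail to give less flux, and reverse order the least.

Begin with buffer and platelets. Add the enzyme that phosphorylates glucose, mix gently, wait 10 minutes, and continue through all seven. Alongside it, build a version in which a fresh seventh of the platelets precedes each enzyme, again with 10 minutes between additions. Portioning gives an extra gain on quantum dots but remains unproven on platelets.

The proposed arrangement is unconfirmed and other labs have had mixed results. Run both versions in triplicate beside your cocktail and a particle-free control, all at the same enzyme concentrations. Give each the same final incubation, start with glucose and cofactors, and switch off shaking. Adopt whichever is fastest.

Then vary the platelet concentration while holding the enzymes constant. More particles make larger clusters, but flux may peak around 1 nM, possibly because large aggregates settle. Measure each enzyme's kinetics on platelets and simulate the pathway to set the ratios.

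Test channeling by extending the linear portion of the progress curve to the time axis. That lag should be shorter than the unchanneled prediction, τ = Σ Km,j/(Vj − v0), where v0 is the first enzyme's rate and Km,j and Vj are the downstream Michaelis constants and maximum rates. Every Vj must exceed v0. Flux should also resist a free competing enzyme, and drop when separately loaded platelets are pooled just before the assay.

Look for the benefit early in the reaction. If a step has little driving force and its substrate stays far below Km, divide the pathway there and supply the purified, concentrated intermediate to a second batch of clusters.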